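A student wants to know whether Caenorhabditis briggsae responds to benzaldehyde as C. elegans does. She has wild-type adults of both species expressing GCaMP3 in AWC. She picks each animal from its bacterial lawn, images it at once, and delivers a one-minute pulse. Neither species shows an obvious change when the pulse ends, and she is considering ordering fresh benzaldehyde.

Question 1. Does the flat C. elegans reference suggest that the odorant has spoiled?

No. An average near zero is the expected result for adults that were just eating. Feeding can remove essentially the whole detectable AWC response, so a fresh bottle or higher dose is unlikely to restore it.

Question 2. What should she do next?

She should keep animals on food-free plates, testing separate groups of at least ten at 0, 15, 30, 60 and 120 minutes between lawn and stimulus. For each, she should calculate (F − F₀)/F₀ using a fixed baseline and compare removal peaks with buffer-only switches. Responses in starved C. elegans during the same session would confirm that the odorant, delivery and indicator work. The shortest dependable interval becomes her starting protocol.

Question 3. Can she assume that both species follow this rule?

She cannot. Evidence across laboratories is mixed even for C. elegans, and it does not cover C. briggsae. She should check both species fed and starved, with matched timing, or she could mistake different regulation by food for different odor sensitivity.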